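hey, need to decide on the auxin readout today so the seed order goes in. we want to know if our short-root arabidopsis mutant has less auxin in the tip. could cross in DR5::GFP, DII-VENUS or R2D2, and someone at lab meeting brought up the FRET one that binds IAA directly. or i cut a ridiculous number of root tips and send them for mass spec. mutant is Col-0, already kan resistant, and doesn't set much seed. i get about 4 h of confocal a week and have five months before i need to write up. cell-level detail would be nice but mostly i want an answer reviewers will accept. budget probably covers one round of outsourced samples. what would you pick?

I'd use mass spec for the main answer and order R2D2 today as support. Free IAA measured by LC-MS/MS with a labelled internal standard is direct evidence, and it doesn't depend on a cross finishing in time.

Ask the facility about tissue requirements and turnaround now, as some need only a few milligrams. Start bulking the mutant alongside Col-0. Aim for five independent pools per genotype, cutting 1 mm tips from five- to seven-day seedlings at the same time of day and freezing immediately. Measure meristem length too, since the same cut may capture different zones in your mutant.

R2D2 gives cell-level detail with an internal reference, which DII-VENUS alone lacks. Use the mutant as pollen donor and select by fluorescence, so its kan resistance doesn't matter. You should have F2 seedlings in about four months, so image homozygous mutants and wild-type siblings directly in that generation. Ten to fifteen roots each should fit into two or three sessions.

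DR5::GFP is a cheap backup to cross in parallel, though it reports transcriptional response, and both reporters depend on intact auxin signalling. I'd skip the FRET sensor, AuxSen, because setting it up would eat your confocal time. While you wait, try rescue with 0.1 to 10 nM IAA, which would strengthen your case if the cross runs late.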